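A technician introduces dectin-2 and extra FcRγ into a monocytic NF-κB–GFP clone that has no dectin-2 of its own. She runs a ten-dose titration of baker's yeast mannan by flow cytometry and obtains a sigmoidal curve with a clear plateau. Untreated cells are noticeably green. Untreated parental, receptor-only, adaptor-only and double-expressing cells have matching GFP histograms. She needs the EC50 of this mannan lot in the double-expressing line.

Most people would first treat the untreated signal as background and fit a dose–response curve.

Question 1. When would that reading of the baseline mislead?

It would mislead if the baseline appeared when the receptor was combined with extra adaptor. Sensitized dectin-2 might then be recognizing the culture's own glycans. About 48 hours in 25 mM mannose, compared with galactose, would test that possibility.

Question 2. Does that concern apply here?

It does not. The parental cells lack dectin-2 and are equally bright, so recognition by this receptor cannot explain the glow. The background belongs to the original reporter clone, and sugar competition is unnecessary.

Question 3. How should she obtain her answer?

She should fit the per-dose fluorescence to F = bottom + (top − bottom) × cʰ/(EC50ʰ + cʰ), where c is concentration and h is the Hill slope. The bottom term absorbs the background. She can then report EC50 with a confidence interval from replicate titrations. Claiming that extra adaptor improves dose discrimination would require comparing channel capacities, since sensitized cells can transmit less information, but she is only measuring potency.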